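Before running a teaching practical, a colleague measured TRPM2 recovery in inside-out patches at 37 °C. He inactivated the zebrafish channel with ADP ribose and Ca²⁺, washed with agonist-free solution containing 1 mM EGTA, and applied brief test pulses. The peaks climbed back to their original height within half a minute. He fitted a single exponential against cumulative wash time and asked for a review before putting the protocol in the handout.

Such curves arise as inactivated channels release Ca²⁺ and become available again. Trouble occurs when the inactivated state holds Ca²⁺ even at the roughly 1 nM left by EGTA. Human TRPM2 appears to do this, and needs a picomolar wash of 10 mM CDTA without Mg²⁺ or ADP ribose to recover even partly. These channels, however, are from zebrafish, and their peaks return completely, so the wash leaves no trapped pool. His method is sound. He should keep EGTA and report the fitted time constant and plateau with the wash conditions.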